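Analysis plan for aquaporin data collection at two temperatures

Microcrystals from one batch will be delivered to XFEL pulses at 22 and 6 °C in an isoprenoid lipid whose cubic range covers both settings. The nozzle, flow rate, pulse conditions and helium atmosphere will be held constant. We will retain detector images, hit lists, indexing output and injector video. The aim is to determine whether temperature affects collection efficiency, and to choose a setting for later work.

Stream diameter will be measured first, during X-ray exposure, by averaging at least 50 readings at the interaction point per temperature. A constant nozzle does not ensure a constant path length. Cold, stiff mesophase can widen and build into lumps that the pulses fail to detach, raising hits by something like twofold.

With r as the cold-to-warm diameter ratio and H as the warm hit fraction, we will calculate λ = −ln(1 − H) and compare cold hits with 1 − exp(−rλ). Only rough agreement is expected, as this approach has had little validation.

At each temperature, the indexed share of hits will be compared with −(1 − H)ln(1 − H)/H, using that run's own H. A matching decline will be provisionally attributed to multiple crystals and checked by multi-lattice indexing. A much larger decline will prompt checks for false hits and damage. Runs with sharp lipid or ice rings will be treated separately.

We will choose the temperature giving more indexed frames per collected frame, provided that merging statistics from equal numbers of patterns are comparable.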